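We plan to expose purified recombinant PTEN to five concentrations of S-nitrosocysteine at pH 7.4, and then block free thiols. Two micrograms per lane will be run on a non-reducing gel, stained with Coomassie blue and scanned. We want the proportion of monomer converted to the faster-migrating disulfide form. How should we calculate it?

One detector is being asked to compare two forms of a molecule, which goes wrong if it depends on a local feature that one of them lacks. RNA–DNA hybrids counted by nuclease digestion are underestimated, for instance, because some resist the enzyme, probably owing to a stable fold. On immunoblots, S-nitrosocysteine can similarly turn PTEN into a form that a monoclonal detects poorly, probably through a masked epitope, and oxidation reads low.

That failure requires a specific recognition site. Coomassie binds at many places along the polypeptide, chiefly basic and hydrophobic residues, so there is no single epitope to lose, and both forms stain essentially alike.

Use the ordinary within-lane ratio. Subtract background, integrate both monomer bands, and calculate 100 × faster/(faster + slower). Plot this against concentration as the percentage in the faster-migrating form.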